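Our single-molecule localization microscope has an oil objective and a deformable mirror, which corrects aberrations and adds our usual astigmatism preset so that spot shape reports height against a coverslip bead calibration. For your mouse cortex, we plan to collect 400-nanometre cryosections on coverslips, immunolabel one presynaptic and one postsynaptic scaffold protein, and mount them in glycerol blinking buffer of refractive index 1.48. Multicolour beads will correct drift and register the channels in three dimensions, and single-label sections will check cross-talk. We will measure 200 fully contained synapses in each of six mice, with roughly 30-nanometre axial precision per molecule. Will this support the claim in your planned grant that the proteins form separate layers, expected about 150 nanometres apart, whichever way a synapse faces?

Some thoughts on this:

A synapse lying flat is the hardest case, because its whole separation falls along the optical axis. Combining 30 nanometres of localization error with perhaps 20 from antibodies and 20 from the scaffold's own spread gives each layer a standard deviation of about 41 nanometres. Layers 150 apart are then more than three and a half standard deviations apart, comfortably beyond the two needed for distinct peaks. With even fifty independent labels per layer, each centre is located to about 6 nanometres.

A coverslip bead calibration can misreport heights inside a specimen, since refractive mismatch stretches the axial scale and distorts spots increasingly with depth. Here, though, the buffer is 1.48 against about 1.52 for glass and oil, a mismatch under 3 percent, and no molecule is deeper than about 400 nanometres. The path difference is roughly 0.04 times 400, or 16 nanometres, somewhat more for steep rays, which is tiny beside the wavelength. The scale error should be around 4 to 8 nanometres across our gap. Even a 10 percent error would only make it 15, and the section fits within the usual astigmatic range.

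An offset between colours could manufacture layers, but the beads correct drift and registration in three dimensions, typically leaving 10 to 20 nanometres. That is about a tenth of the expected separation. Cross-talk would tend to pull the layers together, and the single-label sections will reveal it.

Section thickness might restrict which orientations we see. A flat synapse needs about 250 nanometres of depth, while an upright one needs its diameter, commonly 200 to 400. Requiring full containment will favour smaller synapses among the upright and tilted ones, but that cannot create a gap, and 1,200 synapses across six mice should still cover the range of angles.

The measurement should support the claim of separate layers in any orientation, if the spacing is near that expected. We can be confident in the margin and proceed with the design as it stands.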